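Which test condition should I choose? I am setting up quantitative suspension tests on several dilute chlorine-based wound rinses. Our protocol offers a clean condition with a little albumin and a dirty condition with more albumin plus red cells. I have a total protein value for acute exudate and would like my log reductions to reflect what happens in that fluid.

Use peptone plus low albumin, and keep those two conditions as comparators. Prepare your inoculum in saline broth containing 15 g/L casein peptone and 5 g/L soy peptone. Mix one part with one part 3 g/L albumin, then add eight parts rinse, giving 2 g/L peptone and 0.3 g/L albumin.

Your protein value cannot predict chlorine consumption. The clean condition lacks enough peptides and overestimates killing, whereas the dirty one can underestimate it. Peptone comes closer to acute exudate at the same dilution, but the evidence is sparse, so run real exudate alongside if possible.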